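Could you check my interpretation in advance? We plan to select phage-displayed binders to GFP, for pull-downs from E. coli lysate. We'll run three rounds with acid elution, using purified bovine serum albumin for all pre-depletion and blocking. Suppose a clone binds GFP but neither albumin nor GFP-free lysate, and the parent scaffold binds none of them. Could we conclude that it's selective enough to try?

You are depleting against a blocker, so I'd first ask whether it contains any kin of the target. Clones that recognise a shared surface can outlast depletion and then pass unrelated controls. Lysozyme binders panned in milk, for instance, can bind its α-lactalbumin just as tightly, possibly because that homologue is masked during selection.

That problem requires a relative in the blocker. Yours is a single purified protein, and helical albumin is unrelated to the GFP barrel in both fold and sequence. There is no blocker homologue to add to the panel, and you will have tested both the blocker itself and the intended sample.

So yes, that result would support acquired, selective binding for your purpose. Titrate the clone against GFP and proceed to the pull-downs.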